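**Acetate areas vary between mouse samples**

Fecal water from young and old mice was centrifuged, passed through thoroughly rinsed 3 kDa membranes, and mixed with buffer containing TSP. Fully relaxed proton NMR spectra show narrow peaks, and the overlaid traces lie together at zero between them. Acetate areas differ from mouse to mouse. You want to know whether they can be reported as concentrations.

**Assessment:** Fecal integrals become misleading when residual large molecules add broad, variable background at 1–5 ppm, as can happen after centrifugation alone or Bligh–Dyer extraction. These samples have already crossed a 3 kDa membrane, and their baselines are flat and consistent. No additional background subtraction is needed.

**Action:** Integrate normally. Acetate's singlet represents three protons and TSP's represents nine, so acetate concentration equals (acetate area/TSP area) × 3 × TSP concentration. Account for dilution, report the values, and compare the age groups as planned.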